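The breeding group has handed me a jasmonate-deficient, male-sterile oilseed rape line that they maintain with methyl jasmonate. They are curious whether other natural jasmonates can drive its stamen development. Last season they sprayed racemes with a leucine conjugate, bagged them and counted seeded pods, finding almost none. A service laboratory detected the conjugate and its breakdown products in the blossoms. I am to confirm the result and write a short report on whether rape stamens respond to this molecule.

So far I can say that this spray is no use for maintaining the line. Whether the stamens can respond is a separate question. In jasmonate-deficient Arabidopsis, methyl jasmonate sprays restore seed set while sprays of the true hormone, JA-Ile, do almost nothing. Polar conjugates probably struggle to reach enclosed anthers. That evidence is limited, and I do not know that rape behaves alike, so I should test it directly.

I will assign six or more plants each to vehicle, JA-Ile and separately housed methyl jasmonate, treating young buds daily for a fortnight. The Arabidopsis doses, 500 µM JA-Ile and 440 µM methyl jasmonate in 0.1% Tween-20, are my starting point. I will count responding plants and pods per plant, discounting lone pods that do not recur.

If methyl jasmonate fails, I troubleshoot. If it works and JA-Ile fails, last season's result cannot establish inactivity, and I need another formulation or route. Residues in whole blossoms do not change that, as they reveal nothing about when or whether the anthers were exposed. Only after consistent JA-Ile rescue will I apply the leucine conjugate the same way and interpret its pod counts.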